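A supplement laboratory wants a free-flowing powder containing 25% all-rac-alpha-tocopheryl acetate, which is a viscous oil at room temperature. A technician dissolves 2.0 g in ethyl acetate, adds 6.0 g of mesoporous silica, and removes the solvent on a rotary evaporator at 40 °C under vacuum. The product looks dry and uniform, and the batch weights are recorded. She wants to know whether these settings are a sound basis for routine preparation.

Let m be the mass of solute not yet adsorbed and V the remaining solvent volume. Evaporation raises the concentration m/V. Crystals become possible once it exceeds the crystal solubility S(T), which happens below the volume V* = m/S(T).

For a crystalline drug such as fenofibrate, a lower temperature reduces S and increases V*, so saturation comes earlier. This is the likely reason that cool evaporation leaves crystals and slows release. Such a drug, if heat-stable, calls for boiling at atmospheric pressure, with vacuum reserved for final drying.

The argument requires a crystal that can exist at the working temperature. This tocopheryl acetate is far above its freezing point both in the flask and on the shelf. No V* for crystallization exists, and the oil can keep soaking into the pores even after the solvent has gone. Extra heat has no crystals to prevent.

The technician should therefore keep evaporating at 40 °C under vacuum, dry to constant mass, and check residual solvent, content uniformity and flow as usual.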